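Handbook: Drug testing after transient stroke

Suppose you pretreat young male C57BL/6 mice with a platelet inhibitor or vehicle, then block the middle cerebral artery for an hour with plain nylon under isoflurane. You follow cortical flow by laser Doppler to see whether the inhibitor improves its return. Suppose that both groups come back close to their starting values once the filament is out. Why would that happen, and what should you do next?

Flow returns to approximately 85% of baseline after plain nylon even without treatment. Little remains to be restored, so matching traces cannot tell you that the inhibitor is inactive.

1. Heat-blunt 6-0 nylon, dip it repeatedly in Chronolog collagen suspension (1 mg/ml), and air-dry it to leave about 5 µg by weight. This is the essential change, because it cuts control recovery to around a third of baseline. Collagen activates platelets and probably causes lasting thrombosis, but injury from a bulkier tip has not been excluded.
2. Arrange closer monitoring and supportive care, because infarcts will be about twice as large.
3. Require flow below 20% of baseline, so that you know the artery is blocked.
4. Withdraw at 60 minutes and record for 60 more, because the deficit is established for that period. Prior cathepsin G inhibition lessens it, which does not guarantee that your inhibitor will.
5. Examine both groups for cerebral thrombi, because an antithrombotic claim needs clots in controls and a reduction with treatment.

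Repeat the comparison this way before dropping the compound.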